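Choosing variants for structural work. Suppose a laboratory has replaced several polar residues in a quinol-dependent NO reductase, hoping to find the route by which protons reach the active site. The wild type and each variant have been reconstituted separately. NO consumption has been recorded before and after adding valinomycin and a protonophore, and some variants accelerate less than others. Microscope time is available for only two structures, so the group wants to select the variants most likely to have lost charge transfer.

The selection depends on each protein's respiratory control ratio (RCR), its uncoupled rate divided by its coupled rate. The existing recordings may distort that ratio. Valinomycin can directly inhibit the reductase, and the inhibition persists after protonophore addition. A loss of about a third makes an RCR of 1.5 look like no coupling at all. How widely this occurs is uncertain, and variants need not be equally sensitive.

First, examine every protein in detergent, which supports no gradient. With the working donor and concentrations, assay solvent, each ionophore and their combination. Express each treated rate as a fraction, f, of the solvent rate.

Second, repeat the liposome measurements on fresh samples, using a single protonophore whose f is close to 1 for all the proteins. About 10 µM CCCP is a reasonable starting point, and any substitute needs its own check. Avoid ranking variants by old RCR / f, since partitioning differs between micelles and bilayers.

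Third, follow separate coupled and uncoupled reactions until NO is exhausted. Locate the activity optimum, often 5–10 µM, and compare slopes at an identical concentration there. Inhibition above roughly 20 µM may show only in uncoupled vesicles, so early slopes can understate the RCR.

Fourth, exclude gradients made by the donor. Compare menadione/dithiothreitol with phenazine methosulfate/ascorbate, and confirm that a non-electrogenic cytochrome c-dependent NO reductase is not stimulated under matched conditions.

Fifth, include an aa3-type cytochrome c oxidase in each reconstitution and calculate RCR for NO / RCR for oxygen. The enzymes mostly enter different vesicles, so this controls for overall batch quality. An apparent defect can vanish once leakiness is accounted for.

Shortlist variants whose deficit remains, then measure their membrane potential directly. A mutation that makes a gradient-insensitive step rate-limiting can abolish stimulation while leaving charge transfer intact. Ratios alone establish neither pumping nor a proton pathway.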